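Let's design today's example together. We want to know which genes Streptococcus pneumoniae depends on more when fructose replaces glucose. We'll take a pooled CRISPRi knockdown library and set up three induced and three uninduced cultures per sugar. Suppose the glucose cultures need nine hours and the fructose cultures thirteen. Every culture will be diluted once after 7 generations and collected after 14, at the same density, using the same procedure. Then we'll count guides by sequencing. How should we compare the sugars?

Some of you are looking at nine hours and thirteen hours and reaching for a correction. Let's recall when duration causes trouble. In a pooled pneumococcal CRISPRi library, log2 fold changes do not scale linearly between conditions grown for 7 and for 14 generations. If you divide each by its generation number, you leave differences that look like condition-specific gene requirements. With that design, you would plot long against short values before scaling anything.

Now count the generations in our design. Glucose gets fourteen, and fructose gets fourteen. Both get one dilution at the same stage and the same harvest. A knockdown loses ground by doubling fewer times than the pool around it, and our two pools double equally often. The extra four hours just let the fructose cultures reach the same point. We have no long screen to convert into a short one, so we use the ordinary analysis.

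First, make a table of raw counts, with guides in rows and our twelve cultures in columns. Remove guides that are poorly covered in the uninduced cultures.

Second, label each culture by sugar and by induction, with glucose and uninduced as the reference levels.

Third, fit DESeq2 with the design ~ sugar * induction, letting it handle sequencing depth in its usual way.

Fourth, test the interaction with lfcThreshold=1 and alpha=0.05. That coefficient is the induced versus uninduced log2 fold change on fructose, minus the same quantity on glucose. We are asking whether the knockdown's effect on abundance differs by more than twofold between sugars.

Finally, read the sign. A negative interaction means that repression costs the strain more on fructose, and a positive one means that it costs more on glucose. Take the significant negative interactions, map those guides to their targets, and report them as your fructose list.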